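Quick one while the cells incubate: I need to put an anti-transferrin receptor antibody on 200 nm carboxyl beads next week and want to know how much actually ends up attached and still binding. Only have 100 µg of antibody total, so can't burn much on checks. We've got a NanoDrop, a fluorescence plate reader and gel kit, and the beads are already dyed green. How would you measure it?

Measure attachment by gel and activity by bead binding. Couple about 20 µg, then run matched fractions of input, supernatant and washes, collected before BSA blocking, beside 0.1 to 1 µg antibody standards. Coomassie densitometry gives an upper estimate by difference, costing about 3 µg. Skip the NanoDrop, since released NHS and stray beads distort A280.

For activity, titrate beads on receptor-positive cells such as HeLa (if your antibody recognises human) for an hour at 4 °C, wash and read their green fluorescence. Compare with control IgG beads and a few wells preblocked with 20 µg/mL free antibody. Blockable signal shows specific binding, though not the percentage of active antibody.

Check now that your antibody is free of BSA, Tris and glycine, and rehearse with cheap IgG.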